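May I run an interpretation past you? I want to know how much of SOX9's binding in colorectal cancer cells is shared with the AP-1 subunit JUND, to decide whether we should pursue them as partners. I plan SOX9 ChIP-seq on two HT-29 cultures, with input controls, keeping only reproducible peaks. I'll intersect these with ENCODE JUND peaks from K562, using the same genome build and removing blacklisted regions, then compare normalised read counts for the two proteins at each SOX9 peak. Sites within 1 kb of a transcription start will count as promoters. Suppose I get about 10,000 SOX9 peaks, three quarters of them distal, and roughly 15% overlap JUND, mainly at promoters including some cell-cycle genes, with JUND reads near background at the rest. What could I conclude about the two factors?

Suppose I dropped this partnership and later found it was real, despite clean inputs, reproducible peaks and matching genome builds. Working backwards, I find one step that none of those checks examines: SOX9 was measured in colorectal cells, and JUND in a leukaemia line.

Would that difference be large enough to matter? AP-1 binds extensively at distal enhancers, whose accessibility depends strongly on lineage. Many colorectal enhancers occupied by SOX9 will be closed in K562, so JUND reads there would sit at background even if JUND occupied them in HT-29. With about 7,500 distal peaks, sharing at just a third of them would add up to 25 percentage points to the overlap. That is entirely plausible, and comparing read counts only repeats the same mismatch.

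The promoter overlap doesn't reassure me either. Housekeeping and cell-cycle promoters are open in most proliferating lines and attract many ChIP signals, so they are where I would expect these two maps to agree even without a partnership.

I could conclude only that 15% of HT-29 SOX9 sites are bound by JUND in K562. That neither estimates sharing in colorectal cells nor shows that it favours promoters, and it probably misses substantial distal overlap. I would check the distal peaks for AP-1 motifs and K562 accessibility, using public HCT116 JUND data as a closer guide. The decision should rest on JUND ChIP-seq or CUT&RUN in the same HT-29 cultures, with overlap judged against accessibility-matched sites, followed by re-ChIP or depletion if it is enriched.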